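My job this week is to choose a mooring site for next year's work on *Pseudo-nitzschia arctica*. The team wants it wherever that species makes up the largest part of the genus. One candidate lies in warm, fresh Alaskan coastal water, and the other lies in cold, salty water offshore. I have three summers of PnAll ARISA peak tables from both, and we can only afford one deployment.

The ranking depends on what I divide by. Total signal won't do, because PnAll picks up *Fragilariopsis oceanica* at 190 bp, and that diatom favors conditions like those offshore. When it contributes a fraction f, the apparent *P. arctica* share shrinks by a factor of 1 − f. A true 60% would read as 30% at f = 0.5, which could send us to the wrong site.

After calibrating against sequenced products at single-base resolution, I will divide the *P. arctica* signal at 178 bp by the sum of confirmed *Pseudo-nitzschia* signals at 142, 147, 150, 151, 168, 178 and 180 bp. Samples lacking all of these have no defined share and stay out of the site averages.

I cannot assume that the leftover peaks even belong to the genus. I will list them and the 190 bp peak separately as fractions of total signal, then rank the sites again with the unidentified peaks in the denominator. If the winner changes, we sequence before committing. My recommendation will specify that it compares amplified ITS1 copies rather than cells.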